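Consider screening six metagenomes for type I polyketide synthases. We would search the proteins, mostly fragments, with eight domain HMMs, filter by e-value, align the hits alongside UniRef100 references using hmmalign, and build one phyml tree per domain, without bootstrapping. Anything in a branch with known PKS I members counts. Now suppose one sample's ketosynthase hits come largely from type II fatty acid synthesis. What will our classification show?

Your ketosynthase HMM will pick up FabB and FabF from type II fatty acid synthesis, because they are true homologues, and many will pass the e-value filter. That inflates the raw hit count, but your classification rests on the tree. These enzymes are well separated from type I PKS ketosynthases and abundant in UniRef100, so the hits should cluster with their own relatives. That would fail only if you restricted the references to PKS I sequences, or drew the accepted branch so deep that it included the Fab clade.

Short fragments are the other concern, since they can land in the wrong place and you have no support values to flag them. However, the split between these families is deep, and reversing the result would require wholesale misplacement. A few strays among the shortest fragments are much more likely, and these matter mainly if real PKS hits are very rare.

I'd expect that sample to show many initial ketosynthase hits, most falling with FabB/FabF outside the PKS I branches and correctly going uncounted. Its PKS I count will be small relative to its raw hits, so compare samples using the counts after tree classification.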